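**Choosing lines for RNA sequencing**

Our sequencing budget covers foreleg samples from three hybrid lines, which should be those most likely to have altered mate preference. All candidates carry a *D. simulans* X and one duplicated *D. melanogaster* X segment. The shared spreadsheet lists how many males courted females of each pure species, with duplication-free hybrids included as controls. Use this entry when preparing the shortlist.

Most people would pick the lines least like the controls. However, duplication carriers generally court much less, so that could select merely sluggish males.

1. Retest each line with F1 hybrid females and simulans females. One segment may change preference without overcoming rejection of pure melanogaster, whereas F1 females carry the donor pheromone but deter males less.
2. Subtract each line's simulans courtship fraction from its F1 fraction, so that it supplies its own baseline.
3. Shortlist only positive differences that pass Holm-corrected Fisher's exact tests, because screening many lines invites chance hits.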